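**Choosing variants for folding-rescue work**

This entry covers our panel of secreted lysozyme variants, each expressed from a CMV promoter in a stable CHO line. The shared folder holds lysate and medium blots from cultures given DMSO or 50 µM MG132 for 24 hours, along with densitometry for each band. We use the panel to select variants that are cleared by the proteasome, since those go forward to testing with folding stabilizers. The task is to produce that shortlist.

A quick ranking by treated-to-vehicle band ratio could discard the very variants we want. A day of high-dose MG132 can deplete transgene mRNA, even with a constitutive promoter, and protein can then fall severalfold in both cells and medium while degradation is blocked.

1. **Measure transgene mRNA for every condition blotted.** This is the most important step, because a band reflects supply as well as removal. Repeat the treatment if no RNA was saved. Use DNase and controls without reverse transcriptase, because integrated DNA amplifies too. Verify reference genes at equal RNA input, then calculate fold change as 2^(−ΔΔCt).
2. **Mark a variant as unresolved if protein and mRNA both fall.** Such a blot cannot exclude proteasomal clearance. Steady-state protein is approximately t × m / (d + s), with m for mRNA and t, d and s for the translation, degradation and secretion rate constants. When s is large, losing m easily outweighs reducing d.
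3. **Find a gentler treatment.** Compare 1–10 µM for 2–8 hours with matched vehicle. Keep the mildest condition that accumulates polyubiquitin and preserves viability and mRNA. Improve detection before extending exposure, since longer treatment risks the same problem.
4. **Blot lysate, medium and insoluble pellet.** Aggregation or altered secretion can otherwise resemble loss.
5. **Include an unrelated reporter in the same vector.** A fall in its mRNA suggests a promoter-level or global effect. Any proposed role for NF-κB needs IκBα and nuclear p65 measurements, because its mRNA does not report its activity.
6. **Shortlist from a short chase.** Advance variants whose loss slows with both MG132 and the more selective epoxomicin in viable cells, because a chase measures turnover directly.

These steps are precautions based on limited evidence in which toxicity has not been excluded. MG132 raises CMV expression in some systems, so record the direction of the mRNA change for each line.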